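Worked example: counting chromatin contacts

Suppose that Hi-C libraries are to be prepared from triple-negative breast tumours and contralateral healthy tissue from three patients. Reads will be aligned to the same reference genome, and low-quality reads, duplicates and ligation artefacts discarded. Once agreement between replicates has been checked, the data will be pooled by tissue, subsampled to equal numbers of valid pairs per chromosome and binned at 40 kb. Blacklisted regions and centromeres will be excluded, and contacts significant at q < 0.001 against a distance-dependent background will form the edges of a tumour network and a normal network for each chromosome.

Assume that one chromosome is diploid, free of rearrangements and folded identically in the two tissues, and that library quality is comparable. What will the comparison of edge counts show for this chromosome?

The obvious expectation is that the two networks will have about the same number of edges. The chromosome folds identically in both tissues, so the libraries sample the same contact probabilities, and equal numbers of valid pairs give them the same power to detect enriched contacts.

This could fail if processing left different stretches of the chromosome in the two networks. A region missing from one would take all its edges with it, and the deficit could be mistaken for altered folding. For scale, losing 10% of the bins would remove roughly 10% of the edges if those bins were typical and most edges were local. Such a loss would require either different exclusion rules or a region that yields usable reads in only one tissue.

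Neither applies here. Both datasets are aligned to the same reference and divided into the same 40 kb bins, and the blacklist and centromeres are fixed coordinates that remove the same regions from each. The tissues come from the same patients, so inherited variation affecting mapping or restriction sites is shared. The chromosome has no deletions, gains or rearrangements to alter its coverage in the tumour, and library quality is comparable. Subsampling removes read pairs at random, thinning coverage across the chromosome. A few poorly covered bins might be empty in one pool by chance, but these would contribute very few edges and favour neither tissue.

The edge lists will not match exactly, because contacts near q = 0.001 will pass in one sample and narrowly fail in the other. These chance gains and losses run in both directions and largely cancel in the totals. The original expectation therefore holds: the tumour-to-normal ratio of edge counts for this chromosome will be close to 1, with only a small difference due to sampling.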